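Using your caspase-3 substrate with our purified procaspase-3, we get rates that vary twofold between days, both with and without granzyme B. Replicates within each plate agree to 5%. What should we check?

Check the DTT and the handling of your procaspase first. Tight replicates and variation both with and without granzyme B point to something shared across each day's plate.

- Caspase-3 needs a reduced catalytic cysteine, and DTT deteriorates in stored buffer. Add it fresh to 10 mM, with 1 mM EDTA, at pH 7.2 to 7.5.

- Thawing and dilution can lose protein or change the trace of mature caspase that dominates basal activity. Use single-use aliquots, low-binding tubes and 0.1% CHAPS, and keep preincubation times fixed.

- Temperature and reader settings can shift the whole plate. Prewarm reagents, turn off automatic gain and convert initial slopes to product concentration.

- Substrate may be incompletely redissolved after thawing. Warm and mix the DMSO stock, protect it from light and keep final DMSO constant.

To separate these, run a free dye standard and a frozen aliquot of active caspase-3 beside your samples on three days, comparing old and fresh buffer. If the dye varies, suspect the reader. If only the dye holds steady, suspect buffer, temperature or substrate. If both controls hold steady, suspect the procaspase and blot for processed subunits.

Your existing data may help too. A constant ratio of activated to untreated rates suggests a common assay or dilution factor, while a changing ratio points to variable processing.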